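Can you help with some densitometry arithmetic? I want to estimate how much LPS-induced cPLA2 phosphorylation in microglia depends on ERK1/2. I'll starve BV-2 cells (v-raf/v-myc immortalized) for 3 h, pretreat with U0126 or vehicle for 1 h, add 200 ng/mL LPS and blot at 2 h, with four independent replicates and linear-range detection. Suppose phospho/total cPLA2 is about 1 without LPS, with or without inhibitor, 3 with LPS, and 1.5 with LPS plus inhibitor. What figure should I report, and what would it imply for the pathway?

Subtract the baseline first, since you want the LPS-induced portion. LPS adds 3 − 1 = 2 units with vehicle and 1.5 − 1 = 0.5 units with U0126, so the inhibitor removes 1.5 of 2 units. Comparing 1.5 directly with 3 would give 50%, but that includes basal phosphorylation.

Because v-raf acts upstream of MEK and ERK, it could in principle keep this pathway switched on and distort the estimate. In that case, U0126 should lower resting phosphorylation, or LPS should have little room to raise it. Your baseline is unchanged by the drug and LPS triples the signal, so the oncogene is not obscuring the response you are measuring.

Calculate the percentage within each of the four replicates and give the mean with its confidence interval. Report that U0126 blocks about 75% of LPS-induced cPLA2 phosphorylation in BV-2 cells at 2 h. This makes MEK–ERK1/2 the main route, with the remaining quarter reflecting other kinases, such as p38, or incomplete inhibition.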